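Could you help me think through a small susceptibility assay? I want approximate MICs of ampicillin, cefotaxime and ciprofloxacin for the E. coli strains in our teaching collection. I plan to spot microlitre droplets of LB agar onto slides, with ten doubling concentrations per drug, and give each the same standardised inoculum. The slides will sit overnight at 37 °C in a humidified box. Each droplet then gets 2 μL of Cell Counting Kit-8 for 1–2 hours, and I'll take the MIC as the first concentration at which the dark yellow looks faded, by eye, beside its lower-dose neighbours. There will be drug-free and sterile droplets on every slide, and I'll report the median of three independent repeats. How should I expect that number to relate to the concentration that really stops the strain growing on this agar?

Cell Counting Kit-8 contains a tetrazolium salt that metabolically active cells reduce to a yellow-orange formazan. Overnight, droplets that permit growth build up dense populations and colour strongly, while inhibited ones stay pale. For these three drugs, that transition usually spans only one or two doubling steps.

Your number should therefore be close to the concentration that stops growth on this agar, generally within about one twofold dilution. Reading by eye would matter if the colour declined gradually across many droplets, but here the change between neighbours should be large, and image analysis would usually pick the same droplet or the next. A partly inhibited droplet may make you call the endpoint one step low, which is within ordinary MIC precision. Your drug-free and sterile droplets show what full growth and no growth look like, and the median of three repeats will damp an occasional odd call.

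Report the values as approximate MICs on LB agar, and treat consistent differences of fourfold or more between strains as meaningful.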